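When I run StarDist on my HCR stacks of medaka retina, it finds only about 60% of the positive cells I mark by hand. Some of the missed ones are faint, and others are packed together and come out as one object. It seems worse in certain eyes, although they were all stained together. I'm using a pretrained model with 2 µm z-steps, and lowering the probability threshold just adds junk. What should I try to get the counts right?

My best bet is to stop segmenting the HCR signal, if that's your input, and segment DAPI instead, then score each nucleus for signal. Pretrained StarDist models expect nuclei, so faint or patchy transcripts get missed. If you already use DAPI, the likely limits are z-sampling and a model unfamiliar with packed retina.

To tell which, overlay the labels on DAPI in one good eye and one bad one. Nuclei that merge in side views need finer sampling, because 2 µm gives only two or three slices each. Reimage at 0.5 to 0.7 µm with a 40x or 63x immersion objective. Merges within a plane call for rescaling to suit the model, then training your own on ten or so fully annotated 3D crops, including poor eyes. Cellpose is worth comparing before you annotate.

If misses increase with depth, the differences between eyes probably reflect orientation, pigment or clearing. Mount consistently, match the refractive index and normalize each stack separately for segmentation.

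Return the probability threshold to its default, expand the nuclear labels by about 1 µm without overlap, and measure background-subtracted raw HCR intensity, setting the cutoff from no-probe controls. Check precision and recall against hand counts in eyes you didn't train on. If the densest layers still won't separate, blinded manual counts in systematically sampled boxes are perfectly defensible.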